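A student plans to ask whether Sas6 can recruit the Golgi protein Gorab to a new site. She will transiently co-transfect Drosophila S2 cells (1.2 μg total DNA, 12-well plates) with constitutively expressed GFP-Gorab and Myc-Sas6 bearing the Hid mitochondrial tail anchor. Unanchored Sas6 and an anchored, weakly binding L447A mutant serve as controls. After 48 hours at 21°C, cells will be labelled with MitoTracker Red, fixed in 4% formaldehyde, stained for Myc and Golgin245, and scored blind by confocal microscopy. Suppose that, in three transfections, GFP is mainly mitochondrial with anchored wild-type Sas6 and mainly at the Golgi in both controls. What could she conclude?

The two controls separate the likely explanations. Unanchored Sas6 shows that extra Sas6 alone does not send Gorab to mitochondria. Anchored L447A, provided that Myc staining shows comparable amounts on mitochondria, shows that the tail anchor and a coating of Sas6 are not enough without good binding. Golgin245 and MitoTracker distinguish the two destinations, and blind scoring across three transfections makes the pattern credible.

Since GFP-Gorab is overexpressed, might the mitochondria simply be collecting a surplus that the Golgi cannot hold? That would matter if she were claiming that Sas6 strips endogenous Gorab from the Golgi. Her question, however, is whether Sas6 can bring Gorab to a new site, and capturing surplus protein is still recruitment. The controls also overexpress Gorab, yet their signal stays mainly at the Golgi, so excess protein does not drift to mitochondria by itself.

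She can conclude that mitochondrially anchored Sas6 is sufficient to recruit GFP-Gorab to an ectopic site in S2 cells, and that this recruitment depends on the interaction weakened by L447A.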